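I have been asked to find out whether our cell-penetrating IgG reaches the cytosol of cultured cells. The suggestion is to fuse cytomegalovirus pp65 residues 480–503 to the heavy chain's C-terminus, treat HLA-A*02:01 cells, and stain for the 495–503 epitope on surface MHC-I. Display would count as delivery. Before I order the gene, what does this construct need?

I need display to depend on entry, and here it doesn't. With native residues upstream and nothing after the epitope, this fusion loads surface MHC-I from outside. Even if my antibody delivers, staining alone couldn't prove it.

Continuing the native sequence past 503 blocks that route and makes display require cytosolic delivery and processing. I mustn't skimp, because fewer than about seven extra residues give no display at all, while 13–16 work best. I'll keep the 15 upstream residues, add 13 downstream, and order 480–516.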